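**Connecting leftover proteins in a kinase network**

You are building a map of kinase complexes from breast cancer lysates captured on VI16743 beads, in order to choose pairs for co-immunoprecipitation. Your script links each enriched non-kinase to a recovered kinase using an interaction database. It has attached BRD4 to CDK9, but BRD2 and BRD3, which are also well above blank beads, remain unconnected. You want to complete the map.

The joint enrichment of BRD2, BRD3 and BRD4 is the clue, because only BRD4 carries the CDK9-recruiting motif. Diverse kinase ligands, VI16743 included, enrich this trio, and bromodomain binding needs no obvious acetyl-lysine mimic. CDK9 would be captured regardless, so even the existing link is unproven here.

Connect all three to the ligand as putative direct binders, and postpone their co-immunoprecipitations. Since enrichment cannot settle the route, titrate a BET inhibitor and a CDK9-selective inhibitor separately. BET-sensitive proteins that stay when CDK9 leaves keep their ligand link. Restore the kinase link for any that follow CDK9.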